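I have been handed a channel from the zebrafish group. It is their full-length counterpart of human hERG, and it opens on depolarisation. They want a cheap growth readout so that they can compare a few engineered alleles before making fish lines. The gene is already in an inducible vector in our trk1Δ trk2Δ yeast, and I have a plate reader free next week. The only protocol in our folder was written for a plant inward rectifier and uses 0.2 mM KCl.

The gating is what should set my medium. An inward rectifier opens at negative voltages, whereas this channel ought to be mostly closed in yeast, which sits near −200 mV and lower still in the mutant. That explanation is unproven, but human hERG does need about 5–10 mM KCl to rescue, and fails at 1 mM or below. With the folder's recipe, I would probably see flat curves for good and bad alleles alike. I need to work just under the potassium level at which the host manages alone.

I cannot simply borrow the human number. It applies to a codon-optimised, high-copy construct in one background, labs have had mixed results, and the fish protein may differ. I will pencil in 7.5 mM and measure the threshold myself.

First, I will pregrow the unmutated fish channel and empty vector in 100 mM KCl and wash them well to avoid carryover. Next, I will start both at OD 0.05 in inducing medium held at pH 6.0 with a potassium-free buffer, adding 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. This must be the same base I use later, since ammonium, pH and contaminating potassium matter. I will record for four to five days at room temperature and leave 30°C for a separate check.

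Then I will fit ln(blank-corrected OD) against time and calculate channel slope minus vector slope. I want the biggest gap that repeats while the vector stays almost flat. Two flat controls that grow at 100 mM tell me to go higher, and two growing controls tell me to go lower.

Only then will I run the alleles, alongside both controls and a known nonconducting mutant. Each gets a 100 mM well, so that I do not mistake a sick strain for a dead channel.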